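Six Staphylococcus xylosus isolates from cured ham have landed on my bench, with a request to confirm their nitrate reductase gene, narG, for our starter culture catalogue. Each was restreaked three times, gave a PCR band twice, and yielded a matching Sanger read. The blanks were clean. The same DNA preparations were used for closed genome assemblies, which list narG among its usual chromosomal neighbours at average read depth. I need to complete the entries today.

The gene sits in each assembled chromosome at ordinary depth, which already means about one copy per genome. I would distrust repeatable bands and matching reads if they were my only evidence for food isolates, because trace template can remain detectable through restreaking and give both. Here the very DNA that went into the PCR contains the gene at carrier level, with the proper flanking sequence. The bands mean what they appear to mean, and qPCR would add nothing. I will enter all six as positive and file the reads with their records.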